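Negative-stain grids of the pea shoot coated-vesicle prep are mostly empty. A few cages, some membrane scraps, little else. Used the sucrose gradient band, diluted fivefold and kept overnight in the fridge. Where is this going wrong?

My best bet is that the coats fell apart overnight after dilution. In order of likelihood:

1. Dilution and storage favour disassembly, especially above pH 7. Keep everything in 100 mM MES, pH 6.5, with 0.5 mM MgCl2, 1 mM EGTA and protease inhibitors, and make grids that day.
2. The sample is too dilute and sugary to adsorb well. Pellet the diluted band at 100,000 g for an hour and resuspend gently in 50 µl.
3. The carbon is hydrophobic. Glow-discharge just before use, adsorb for two minutes, rinse with buffer and stain with 2% uranyl acetate.

Compare fresh and overnight material on matching grids to test storage. Patchy stain points to poor wetting. If both remain empty, run every fraction on a gel and follow the roughly 190 kDa clathrin heavy chain.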